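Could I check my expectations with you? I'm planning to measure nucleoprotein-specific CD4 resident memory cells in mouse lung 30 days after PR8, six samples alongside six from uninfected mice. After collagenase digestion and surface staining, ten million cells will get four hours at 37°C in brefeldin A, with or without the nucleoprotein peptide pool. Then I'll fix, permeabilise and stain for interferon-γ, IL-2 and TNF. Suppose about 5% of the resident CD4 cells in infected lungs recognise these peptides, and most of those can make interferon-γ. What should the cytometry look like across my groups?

Previously infected lungs differ from uninfected ones in more than their T cell specificities, so lingering inflammation could raise interferon-γ without peptide recognition. By day 30, though, infectious virus is long cleared, and spontaneous production by CD4 cells is usually a few tenths of a percent or less. It would need to be roughly ten times that to rival your signal. Each lung's no-peptide well also contains the same inflammatory cells and residual antigen, so subtraction removes that background. Peptide-triggered bystander activation would not cancel, but brefeldin A blocks the secretion needed to spread it, and four hours leaves little time.

Staining before stimulation could reduce sensitivity if your CD4 antibody interferes with coreceptor function. Abundant peptide and memory cells' low activation threshold make a modest loss more likely than a failed response, and both wells receive the same stain. This order also helps you, since CD69 is labelled before stimulation can induce it.

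I would expect roughly 3–4% of resident CD4 cells from infected lungs to form a distinct interferon-γ-positive population with peptide, a little below the 5% that recognise it. Many should also make TNF, and a smaller subset IL-2. The same lungs without peptide should show roughly 0.1–0.5% or less, and uninfected lungs should stay near background with or without peptide. Uninfected mice will have far fewer resident cells, making their percentages noisier, so report background-subtracted numbers per lung as well. Your plan should show the difference clearly.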